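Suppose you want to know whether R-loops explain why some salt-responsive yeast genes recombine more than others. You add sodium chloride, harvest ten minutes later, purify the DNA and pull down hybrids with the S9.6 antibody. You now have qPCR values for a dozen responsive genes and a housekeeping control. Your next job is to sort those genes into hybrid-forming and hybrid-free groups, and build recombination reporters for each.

Hold off on that sorting. Genes switched on minutes ago can look empty in this assay, probably because their hybrids fall apart during unfixed extraction. Your housekeeping control vouches only for its own hybrids. Instead, express FLAG-tagged RNase H1, add formaldehyde to the salted culture before pelleting, and immunoprecipitate the tag. This is R-ChIP. Count a gene as a candidate when its signal rises with salt and exceeds both intergenic DNA and a salted empty-vector strain. Occupancy is indirect evidence, and the advantage is unproven for salt, so run both assays together.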